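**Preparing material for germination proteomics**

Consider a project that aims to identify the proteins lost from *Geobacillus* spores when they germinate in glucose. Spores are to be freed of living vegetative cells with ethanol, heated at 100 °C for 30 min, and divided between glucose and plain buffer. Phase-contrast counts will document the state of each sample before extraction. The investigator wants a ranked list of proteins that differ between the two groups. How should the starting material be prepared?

Omit the heating and use the ethanol-purified spores directly. Ethanol activates *Geobacillus* spores as well as killing vegetative cells. Heat alone also activates them, but heat applied after ethanol essentially abolishes their germination in glucose or lactose. The proposed experiment would therefore compare two largely ungerminated populations, and its protein list would say little about germination. This behaviour is established in strains of *G. stearothermophilus* and *G. thermodenitrificans*, and should be treated as a risk in others.

Grow the cultures in liquid TYE for four days at 55 °C and 250 rpm, since harvesting at one or two days weakens the sugar response of ethanol-purified spores. Wash the pellet once with water, hold it in 50% ethanol for 1 h at 25 °C, and wash four more times with water. Leave out Tween, which makes this activation unreliable.

Incubate the unheated spores at OD600 0.4–0.6 in 25 mM HEPES, pH 7.4, with or without 100 mM glucose, for 4 h at 55 °C. Because germination is not always complete, record the dark and grey fraction of each sample, then extract both groups for comparison.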